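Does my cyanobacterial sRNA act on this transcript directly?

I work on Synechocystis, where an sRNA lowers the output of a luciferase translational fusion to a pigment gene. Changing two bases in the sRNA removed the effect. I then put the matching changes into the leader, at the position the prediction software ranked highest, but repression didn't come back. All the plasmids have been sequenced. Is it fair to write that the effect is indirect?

Repairing only the highest-ranked site is standard practice, but it assumes that those sRNA bases have a single partner. If they also pair elsewhere on the transcript, you broke two duplexes and mended one. When repression needs both, a real site gives no rescue. For now, call your result inconclusive.

Take the 10–15 sRNA nucleotides around your mutation and search the entire leader and early coding region for complements, allowing wobble pairs. Rerun the software with its favourite site masked, and look by eye too. Keep weak matches, even far from the ribosome-binding site.

If a second candidate appears, compensate it alone and together with the first, preserving the Shine-Dalgarno core, start codon and folding. Measure every fusion with empty vector, normal sRNA and mutant sRNA, dividing its own empty-vector signal by its signal with each sRNA. If only the doubly changed fusion responds well to the mutant and escapes the normal sRNA, both sites contribute.

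Should you find no other site, or joint repair fail, consider indirect regulation, misfolding or a wrong prediction.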